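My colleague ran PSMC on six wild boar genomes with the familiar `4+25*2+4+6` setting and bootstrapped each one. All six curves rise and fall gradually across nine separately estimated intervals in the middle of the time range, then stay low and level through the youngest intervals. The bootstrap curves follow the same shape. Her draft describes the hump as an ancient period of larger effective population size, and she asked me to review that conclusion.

Her reading is sound. A PSMC peak is suspect when one recent interval towers over its neighbors. Such a spike can come from either merging or splitting the earliest time slices, and it calls for running unsplit and split patterns and choosing among them for each genome.

This hump extends over nine separately estimated intervals in the middle of the record. It neither rests on one poorly informed parameter nor touches the first interval, and her conclusion makes no claim about the recent end. Subdividing that end would not bear on it. She should keep her existing runs and present the six curves with their bootstraps.

The draft needs only the ordinary qualifications. It should state the interval pattern, mutation rate and generation time, since the last two set the dates. It should also explain that population structure or admixture can raise effective size, so the hump need not mean that boar were more numerous. With those sentences included, the result is ready to report.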